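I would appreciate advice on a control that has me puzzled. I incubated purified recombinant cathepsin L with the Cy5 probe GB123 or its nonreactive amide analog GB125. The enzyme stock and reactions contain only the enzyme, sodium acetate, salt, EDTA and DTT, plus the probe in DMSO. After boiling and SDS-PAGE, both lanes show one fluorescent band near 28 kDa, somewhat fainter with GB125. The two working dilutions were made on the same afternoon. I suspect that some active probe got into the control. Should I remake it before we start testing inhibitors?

Your reaction contains no protein except cathepsin L, and the unexpected band runs exactly with that enzyme. This matters because there is a situation in which a bright amide lane is normal. In samples from serum-grown cells, GB123 and GB125 both label albumin without using a warhead, and the signal survives SDS-PAGE near 66 kDa. You have neither serum nor carrier albumin, so that explanation does not apply. Your control should be blank, and you are right to suspect contamination or a handling error.

1. Set the current result aside, and keep the suspect dilution for testing. Check the tube labels against your notes.
2. Prepare fresh dilutions of both probes with clean tubes, fresh DMSO and separate tips. Use an unopened GB125 aliquot if you have one.
3. Divide one batch of enzyme in two. Pretreat one half with 50 µM JPM-OEt for one hour and the other with matching DMSO.
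4. Split each half into four reactions, and add vehicle, fresh GB123, old GB125 or fresh GB125. Keep the probe concentration and labeling time that you used before.
5. Boil in reducing sample buffer. Load equal amounts of enzyme, leaving empty wells beside the GB123 samples so that spillover cannot imitate labeling.
6. Scan the whole gel below saturation, and then stain for protein to confirm loading.
7. Compare the amide lanes. If only the old dilution labels the enzyme, and the inhibitor prevents this, it most likely contains active probe and should be discarded. If both are blank, the original fault was probably in pipetting or loading. If both label, have the parent stock checked by LC-MS for identity and purity.

Begin your inhibitor tests once GB123 gives a band that JPM-OEt suppresses and the fresh amide lane is essentially empty. You can then quantify that band against the DMSO control as usual.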